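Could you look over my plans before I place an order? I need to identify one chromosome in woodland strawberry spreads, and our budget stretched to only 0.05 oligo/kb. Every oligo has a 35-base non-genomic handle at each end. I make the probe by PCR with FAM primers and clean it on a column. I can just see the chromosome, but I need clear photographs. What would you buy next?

Buy four secondary oligos carrying FAM at both ends: each handle and each handle's reverse complement, minus the two bases adjoining the genomic sequence. Two might seem sufficient, but both strands of your product bind the target, so you would miss half the handles.

Premix all four at 10 µM, add 1 µL per slide, and denature them alongside your probe for a single overnight hybridization. Although they can pair with one another, expect brighter painting without any single-strand preparation. Validation is limited, so check two against four on strawberry with fixed camera settings.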